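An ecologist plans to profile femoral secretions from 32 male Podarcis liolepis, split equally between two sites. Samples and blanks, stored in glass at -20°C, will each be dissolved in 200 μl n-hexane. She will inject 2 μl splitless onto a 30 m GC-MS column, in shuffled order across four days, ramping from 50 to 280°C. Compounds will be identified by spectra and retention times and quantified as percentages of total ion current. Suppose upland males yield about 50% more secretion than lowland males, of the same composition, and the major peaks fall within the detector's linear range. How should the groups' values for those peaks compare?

Let's follow a compound that supplies 20 of every 100 signal units in a lowland sample. With 50% more secretion in the same hexane volume and a linear response, we get 30 of 150, which is still 20%.

Could injection or day-to-day variation disturb that? Changes in injected volume, overall sensitivity or hexane evaporation scale the peaks together, so they cancel. Small retention shifts leave the spectra recognisable. Compound-specific drift, such as a dirty liner losing sterols, would have to track site to create a difference, and shuffling makes that unlikely. We expect a little scatter instead.

Next we consider fixed backgrounds and thresholds. Hexane can extract contaminants from caps, but the blanks identify those, and cold glass should retain little of the major lipids once solvent is added. Richer samples may lift extra trace peaks above detection, but even if these added 2% to the total, our 20% would only become 19.6%.

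We should therefore see essentially the same major-peak percentages in both groups. Upland absolute areas will be about 1.5 times as large, and normalisation removes that difference.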